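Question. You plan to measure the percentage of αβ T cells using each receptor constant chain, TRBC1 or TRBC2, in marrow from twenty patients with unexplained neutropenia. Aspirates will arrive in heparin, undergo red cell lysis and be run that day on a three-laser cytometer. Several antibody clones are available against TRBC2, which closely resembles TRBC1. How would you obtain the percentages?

Model answer. The task is to classify cells by whether a signal clears a threshold. Wherever labelling is weak, true positives sink into the background, and the count comes to depend on the reagent.

Here the vulnerable label is anti-TRBC2. Clones are not interchangeable: with indirect staining, SAM.2 can miss cells that JX1.1 resolves, to a degree that varies by donor. Patients could therefore seem to differ, or to have a TRBC1 excess. Dividing by the sum of single positives leaves a bias, because the missing cells all belong to one class. Laboratories report mixed results, so in marrow this is a suspicion to test.

I would co-stain with anti-TRBC2 and directly conjugated anti-TRBC1 (JOVI.1), gating live, single CD3+TCRγδ− lymphocytes. First I would process cells from several healthy donors identically, requiring two distinct clusters, about 1–2% double positives and no more than about 3% double negatives. Their TRBC2+ and TRBC1-negative percentages should agree within a few points.

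Counting TRBC1-negative cells alone is a fallback only for healthy cells with two clean peaks. Patients can show spurious TRBC1-dim subsets even without cancer, and tumours may lack both chains. I would therefore use the validated dual stain throughout, reporting each chain as a percentage of all αβ T cells.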